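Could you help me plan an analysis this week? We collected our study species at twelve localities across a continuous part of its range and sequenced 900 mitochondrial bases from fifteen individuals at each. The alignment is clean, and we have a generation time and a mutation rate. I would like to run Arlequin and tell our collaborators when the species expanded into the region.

A quick run could give conflicting dates for localities with the same past. If pairwise differences form two nonzero peaks, the spatial expansion model tends to put τ on whichever dominates locally, and can still pass its test.

I would overlay observed and fitted curves for all twelve localities, then plot the pooled distribution. With one consistent, well-fitted peak, use τ. If two recur within localities, avoid averaging. Simulate single and successive expansions, compare your curves with each scenario's 95% envelope, and date supported peaks separately. Call those dates provisional until nuclear markers agree.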